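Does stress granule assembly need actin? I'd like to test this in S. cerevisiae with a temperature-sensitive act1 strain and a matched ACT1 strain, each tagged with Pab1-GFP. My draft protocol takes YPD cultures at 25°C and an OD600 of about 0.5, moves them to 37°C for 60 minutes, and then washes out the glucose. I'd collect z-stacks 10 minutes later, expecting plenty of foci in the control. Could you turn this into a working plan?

Your control is unlikely to give you plenty of foci. With this medium and growth temperature, 60 minutes at 37°C suppresses the granule response even when actin is normal. Settle the heat treatment before interpreting the mutant.

1. Divide an ACT1 culture among no shift, 10 minutes at 37°C and 60 minutes at 37°C. Image each after 10 and 30 minutes without glucose, and keep a fed sample for each condition. The later images test for recovery with longer starvation, which has yet to be shown.

2. Compare all counts with the unshifted, 10-minute starvation sample. Granules are normally starting to dissolve at 30 minutes, so that time makes a poor standard. Retain your hour if induction is unharmed, and consider later imaging if it is just slower.

3. If induction remains depressed, resuspend both strains in prewarmed 37°C YPD for only 10 minutes before the washout. Also starve mutant cells left at 25°C. Both those cells and shifted ACT1 cells must form granules.

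4. Verify the actin defect separately, for instance by phalloidin staining of both strains fixed just before glucose removal. Warming can disturb actin organization in normal cells, so look for a defect specific to the mutant. A 10-minute shift suffices to lower granule formation in esa1-L254P, but your allele could be slower. Without this check, normal foci would not show that actin is dispensable.

5. If the brief shift fails, try a tetracycline-repressible ACT1 strain with 10 μM doxycycline for 2.5 hours and no heating. This dosing is compatible with granule formation. Use a Western blot to see whether actin actually falls in that time, and confirm that treated wild type still makes foci.

Conclude that actin contributes only if a verified loss of actin function reduces foci while the identically treated control responds well.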